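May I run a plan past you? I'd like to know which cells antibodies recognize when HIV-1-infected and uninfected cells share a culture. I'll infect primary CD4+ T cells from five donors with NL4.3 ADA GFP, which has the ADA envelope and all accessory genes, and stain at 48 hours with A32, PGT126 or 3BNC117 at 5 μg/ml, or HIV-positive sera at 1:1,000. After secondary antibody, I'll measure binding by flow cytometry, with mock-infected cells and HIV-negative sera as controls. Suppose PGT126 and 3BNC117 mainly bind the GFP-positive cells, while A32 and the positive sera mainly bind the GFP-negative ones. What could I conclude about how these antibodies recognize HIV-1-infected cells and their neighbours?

I first ask what surface staining takes for granted. It was developed for membrane-anchored markers, where the cell that stains is the cell that made the antigen. Env only partly fits, because gp120 is attached noncovalently, sheds, and can bind CD4 on another cell. Here, though, GFP independently identifies the producers, so the design can reveal that transfer.

On infected cells, Nef and Vpu remove CD4, leaving Env mostly closed. PGT126 can reach its V3 glycan epitope and 3BNC117 its CD4-binding site, while the A32 epitope stays buried. On neighbours, captured gp120 is opened by CD4, exposing targets for A32 and the CD4-induced antibodies common in patient sera. The site for 3BNC117 is occupied there.

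I wonder whether the GFP-negative cells could be in early infection. A few may be, but cells that have yet to express the reporter should make little Env, so they are unlikely to explain binding across that population.

Could the pattern be peculiar to this strain? To reverse it, patient viruses would generally have to retain CD4 on infected cells or display much more open Env. Primary isolates usually downregulate CD4 well and have closed trimers, and this construct has intact accessory genes and a primary-derived envelope. I would expect shedding and signal size to vary between strains, with the direction holding.

I would conclude that PGT126 and 3BNC117 preferentially recognize productively infected cells, whereas A32 and the sera, at these concentrations, preferentially recognize uninfected neighbours, most likely through shed gp120 bound to CD4, perhaps with some attached virions. Total binding in a mixed culture therefore cannot be equated with recognition of infected cells. The pattern suggests that A32 and the sera could direct killing towards bystanders, although showing that would take a cytotoxicity assay scoring the two populations separately.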